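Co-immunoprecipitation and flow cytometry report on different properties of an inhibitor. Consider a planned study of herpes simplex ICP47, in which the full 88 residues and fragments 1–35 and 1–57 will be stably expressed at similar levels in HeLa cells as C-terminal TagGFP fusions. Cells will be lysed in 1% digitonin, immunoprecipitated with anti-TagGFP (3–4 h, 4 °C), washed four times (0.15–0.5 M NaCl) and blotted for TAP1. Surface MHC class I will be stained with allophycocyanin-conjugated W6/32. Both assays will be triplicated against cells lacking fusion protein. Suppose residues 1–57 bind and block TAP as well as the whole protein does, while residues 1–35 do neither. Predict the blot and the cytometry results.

The obvious prediction is that binding and inhibition will go together. Digitonin generally preserves TAP complexes, so full-length ICP47 and residues 1–57 should bring down TAP1. Blocking TAP also starves class I molecules of peptide, retaining them in the endoplasmic reticulum and lowering surface W6/32 staining.

This reading could be undone if TagGFP itself bound TAP or lowered surface class I, since cells lacking fusion protein do not control for the tag. However, a soluble fluorescent protein has no expected affinity for TAP, and the 1–35 fusion carries the same tag at a similar level. Any tag effect would appear in that line too, and could not explain its difference from the longer fusions.

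The straightforward prediction holds. The blot will show comparable TAP1 bands, at roughly 70 kDa, for full-length ICP47 and 1–57, with little or none for 1–35 or the control cells. Allophycocyanin fluorescence will fall strongly and similarly with full-length ICP47 and 1–57, while 1–35 cells will stain like the controls.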